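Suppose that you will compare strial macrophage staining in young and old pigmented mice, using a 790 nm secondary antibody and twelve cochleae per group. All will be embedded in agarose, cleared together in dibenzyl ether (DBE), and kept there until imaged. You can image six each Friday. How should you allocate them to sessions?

Model answer: The specimens wait unequal times before an optical measurement. A detector adds a tissue's own light to the label's, so any changing background masquerades as biology. Likewise, in brain imaging through a mouse's skull, running can brighten even a calcium-insensitive protein, possibly because vessels constrict.

Here, later cochleae will seem to have more macrophage staining. Randomising spreads this error between the ages without removing it.

After one to two weeks in DBE, for unknown reasons, the stria develops nonspecific fluorescence at 647 and especially 790 nm that can outshine real labelling. I would therefore allocate three cochleae of each age per session, start dehydrating each batch about three days ahead, and image within a week, never rocking the samples, since that can rupture the organ of Corti.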